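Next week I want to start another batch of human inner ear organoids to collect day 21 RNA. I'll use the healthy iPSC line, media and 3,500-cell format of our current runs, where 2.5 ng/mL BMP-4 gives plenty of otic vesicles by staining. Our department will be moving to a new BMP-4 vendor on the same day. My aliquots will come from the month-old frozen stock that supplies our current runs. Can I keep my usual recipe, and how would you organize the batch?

Yes, keep 2.5 ng/mL. The dose needs resetting when a different lot or supplier's BMP-4 goes into the cultures, since that may shift the requirement by as much as sixteenfold. You would then run a dilution series toward a day 3 outer epithelium of roughly 36 µm and, because results differ among labs, check it by otic staining on day 21.

Your aliquots, though, come from the stock that is already working. The protein, its handling, the cells and the medium are all unchanged, and your own staining supports the dose. What the department buys has no bearing on this batch, so a fresh series would only take aggregates away from your RNA collection.

I would organize it as follows.

1. Set aside enough of the existing aliquots for the whole batch, and leave them in their usual storage until needed. Write the lot number on the run sheet.

2. Two days before induction, form your 3,500-cell aggregates. Make enough for the RNA replicates you want, plus a few for routine staining and your normal losses.

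3. On day 0, transfer them to your usual induction medium. Thaw and dilute the BMP-4 as you always do, and give every well 2.5 ng/mL.

4. Follow your established schedule of feeds and later additions. Keeping the timing the same will make this batch comparable with the current ones.

5. On day 21, fix the spare aggregates and stain them for CDH1, TFAP2A and SOX10, so that you have a record of otic vesicle formation in the material you sampled.

6. Harvest the remaining aggregates that same day, pool them into the planned replicates, and extract the RNA by your normal procedure.

Book the hood for next week and run the full batch on your usual recipe.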